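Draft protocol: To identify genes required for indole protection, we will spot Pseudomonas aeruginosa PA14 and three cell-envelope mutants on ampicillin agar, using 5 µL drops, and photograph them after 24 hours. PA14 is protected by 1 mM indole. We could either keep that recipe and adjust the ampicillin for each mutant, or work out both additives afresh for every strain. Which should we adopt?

Comments: The first version holds one condition fixed across subjects that may respond over different ranges. Any subject whose range misses that value will seem inactive. Sensors built from target-binding DNA strands show this: a good strand can be silent at one temperature and signal at others, probably because its resting shape changes.

A mutant at 1 mM could be equally silent, and you would list its gene as required. Matching ampicillin inhibition doesn't prevent that. Adopt the second version, since a mutation can raise or lower the indole concentration that protects.

1. Find an ampicillin dose for each strain that gives similar, sharp inhibition without indole.
2. Pour plates with and without it at 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosing each concentration separately.
3. At each concentration, divide the count with ampicillin by the count without, and compare that survival with the indole-free value.
4. For unprotected mutants, add 0.05 mM, a tolerated 2 mM, and neighbouring ampicillin doses.
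5. Call a gene required within this range only if no dose protects and complementation restores the response.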